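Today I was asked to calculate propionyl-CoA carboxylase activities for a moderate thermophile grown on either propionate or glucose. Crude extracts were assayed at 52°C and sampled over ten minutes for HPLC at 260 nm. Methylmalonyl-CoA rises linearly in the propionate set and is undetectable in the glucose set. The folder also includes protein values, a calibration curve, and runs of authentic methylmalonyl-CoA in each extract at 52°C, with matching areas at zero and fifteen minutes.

Can I take the empty glucose traces at face value? A blank misleads when hot extract hydrolyzes the thioester faster than it can collect, and then I would need to look for labeled methylmalonate from [¹³C]bicarbonate. Here, though, authentic product survived in both extracts at assay temperature for longer than the reaction lasted. Anything the enzyme made would still be visible, so the HPLC data are adequate.

I'll convert peak areas to concentrations with the calibration curve, allowing for dilution when the samples were stopped. Then I'll fit concentration against time, multiply the slope by reaction volume, and divide by milligrams of protein to obtain nmol per minute per mg. No correction for product loss is needed.

For the glucose culture, I'll report activity below the detection limit, calculated from the smallest detectable amount of product, the ten-minute incubation and the protein added. Lower expression on glucose is a reasonable explanation, although these traces alone cannot prove it. The propionate extract shows that the reagents work, so I can finish the table with the data in hand.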